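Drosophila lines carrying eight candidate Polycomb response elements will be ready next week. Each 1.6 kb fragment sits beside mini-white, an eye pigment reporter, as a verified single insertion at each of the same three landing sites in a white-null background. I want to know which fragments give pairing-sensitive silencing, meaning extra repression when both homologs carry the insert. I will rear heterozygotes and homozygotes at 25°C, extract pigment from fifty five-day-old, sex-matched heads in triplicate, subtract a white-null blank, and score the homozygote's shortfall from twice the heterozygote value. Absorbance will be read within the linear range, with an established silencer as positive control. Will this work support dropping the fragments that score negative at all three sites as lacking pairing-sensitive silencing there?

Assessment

A negative score means the homozygote has at least about twice the heterozygote's pigment, so we should consider whether a real pairing-sensitive silencer could give that result. Eye pigment levels off as white expression rises, even when the spectrophotometer is linear. That would make a dark homozygote fall short of doubling, however, so we would wrongly keep a fragment, which does not threaten the decision to drop negatives.

An unfavorable landing site could suppress silencing, but we have three sites and are limiting the conclusion to them. Age, sex and temperature are matched, so those should not conceal much either.

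Very strong silencing is more troublesome. If one copy already pushes pigment down to the blank, twice zero leaves no room for a shortfall. A powerful element could then score negative everywhere, although its nearly white heterozygotes would make the problem easy to recognize.

That leaves the assumption that two copies without silencing give exactly twice the pigment. Drosophila homologs pair in somatic cells, and enhancers can activate the promoter on the opposite homolog, so paired reporters can exceed the sum of their separate outputs. Pigment also need not rise proportionally at low expression. Suppose a heterozygote gives 10 units and its unsilenced homozygote would give 35. A fragment that represses this to 20 has removed over 40 percent, yet scores exactly zero. All three sites use the same reporter, so they could share this bias, and triplicates would only reproduce it. The established silencer might be strong enough to score positive regardless, leaving us unaware that moderate ones were missed.

We should therefore hold off on dropping fragments by the twofold rule. I am confident the baseline is unproven, though less sure how far it departs from two at these sites. We should judge each homozygote-to-heterozygote ratio against mini-white with a neutral insert at the same site, and treat lines with near-blank heterozygotes as unscorable. Measurable fragments still negative at all three sites can then go.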